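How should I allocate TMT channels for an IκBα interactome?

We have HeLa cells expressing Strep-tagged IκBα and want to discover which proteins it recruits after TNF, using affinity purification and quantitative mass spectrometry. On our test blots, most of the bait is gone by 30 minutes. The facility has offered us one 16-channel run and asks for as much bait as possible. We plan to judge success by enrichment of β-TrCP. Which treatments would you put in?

Build the run around a brief TNF pulse with no proteasome inhibitor. The usual way to satisfy the facility would be MG-132 in every dish. However, that can reduce a true partner's binding while leaving you with abundant bait and an excellent positive control. A mass spectrometer cannot recover an association that was lost in the cell. Matching the drug across channels does not cancel the problem, since the TNF-dependent enrichment itself may shrink.

1. Pilot the timing without inhibitor, trying 0, 2, 5, 10 and 15 minutes. Blot the eluates for IκBα, β-TrCP and any candidates. Choose a point where recruitment is visible, even if the bait has begun to fall.
2. Meet the facility's requirement by growing more dishes.
3. Assign three biological replicates each to vehicle, TNF, MG-132 plus vehicle, and MG-132 plus TNF. The drug arms are useful because some partners are recovered better that way. If you must cut back to two treatments, retain the first two.
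4. Use the remaining four channels for TNF-treated cells lacking the tag, to measure background binding.
5. Chill promptly, lyse in mild detergent with protease and phosphatase inhibitors, and purify all samples together.
6. For each protein, subtract the untagged background and divide by that channel's IκBα signal. Compare TNF with vehicle separately for the drug-free and drug-treated pairs.
7. Keep candidates that respond in either pair. If a follow-up done only with MG-132 is negative, rerun it with and without the drug in parallel. Meanwhile, label it "undetected in proteasome-inhibited cells."

Support for this concern is narrow, coming from the binding of UBIAD1 to HMG CoA reductase, and it does not tell us how many IκBα partners, if any, are affected. Your two pairs let you check. MG-132 is still suitable for a separate experiment to detect ubiquitinated IκBα.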